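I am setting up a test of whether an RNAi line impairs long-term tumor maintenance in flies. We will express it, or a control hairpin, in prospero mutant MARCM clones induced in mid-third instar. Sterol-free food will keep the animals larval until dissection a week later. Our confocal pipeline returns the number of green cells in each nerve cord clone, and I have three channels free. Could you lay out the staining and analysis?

The most important change is to identify tumor cells by Miranda. By your endpoint, late-induced prospero neuroblasts are largely quiescent-like, and many have lost GFP despite remaining Miranda-positive. Your pipeline would miss them, and a hairpin that merely hastened arrest could seem to eliminate tumors.

1. Induce sparsely so that tumors stay apart. Collect both genotypes at three and seven days, alongside uninduced larvae of the same ages on the same food.

2. Add Miranda, DNA and phospho-histone H3 to your GFP channel, and image entire cords.

3. With GFP switched off in the viewer, outline each continuous three-dimensional cluster of supernumerary Miranda-positive cells. Count all its neuroblasts, including those with nuclear Miranda.

4. Leave out normal neuroblasts, recognized from their isolated, predictable positions in the uninduced cords. They also become small and grow processes with age, so appearance cannot separate them. Give totals both including and excluding uncertain cells.

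5. Restore GFP and calculate f = green cluster neuroblasts / all cluster neuroblasts. Counting by GFP misses the proportion 1 − f. Obtain f afresh for every genotype and date.

6. Verify that the two counts agree in young, fully labelled clones and that uninduced cords have no clusters. Record clusters per cord, including entirely dark ones.

7. Compare Miranda counts between hairpins, using larvae as replicates. Stable numbers with declining f indicate loss of label. Cytoplasmic extensions and a lower share of phospho-histone H3-positive cells support quiescence. If Miranda numbers decline too, follow up with direct assays of death and differentiation.

The fading has only been described qualitatively, and reduced transcription is a suspected cause, so there is no standard correction. The cluster definition also lacks validation by independent lineage tracing. It will miss any clone that your hairpin leaves without extra neuroblasts, which makes the number of clusters per cord worth reporting alongside their size.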